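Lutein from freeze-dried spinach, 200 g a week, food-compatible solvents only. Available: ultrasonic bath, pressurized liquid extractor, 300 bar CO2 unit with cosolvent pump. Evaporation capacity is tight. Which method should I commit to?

Commit to the CO2 unit with ethanol as cosolvent, provided its vessel takes your 200 g in one or two loads. It limits exposure to light and oxygen and usually brings along less chlorophyll and polar material than liquid ethanol does. It only saves evaporation if you ration the cosolvent, though, so I'd set it up this way.

1. Mill the spinach to about 0.3 to 0.5 mm, keep it dry, and pack it evenly, adding glass beads if it cakes.

2. Start at 300 bar, or your highest permitted working pressure, and 50 °C with 10% ethanol by mass. Lutein dissolves poorly in CO2 alone.

3. Hold static for 20 to 30 minutes, then pass about 30 g of CO2 per gram of spinach over two to three hours. That means roughly 0.85 L of ethanol a week.

4. On the first run, collect fractions every 30 minutes and use them to set the stopping point. Measure lutein by HPLC, since chlorophyll and beta-carotene interfere with a simple absorbance reading.

5. Exhaustively extract a gram each of the feed and spent powder to establish recovery. If it is below about 70%, try 15% ethanol before extending the run, since with too little ethanol the yield can level off while lutein remains in the leaf. That doesn't always happen, so check your last fractions. If they are still rich in lutein, more time may also work.

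6. Evaporate at 40 °C or below, and store in amber glass under nitrogen at −20 °C or colder.

Pressurized liquid extraction is the better choice if your CO2 vessel is small or recovery stays poor. Try ethanol at 60 to 80 °C and about 100 bar, with two or three five minute cycles. Expect good recovery, but a greener extract and roughly 2 to 4 L to evaporate weekly. The ultrasonic bath generally needs more solvent still, so keep it for analytical samples.

If the lutein is destined for an oil formulation, add the carrier oil and a little tocopherol before the last ethanol comes off. That protects it from oxidation and saves scraping a film from the flask.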